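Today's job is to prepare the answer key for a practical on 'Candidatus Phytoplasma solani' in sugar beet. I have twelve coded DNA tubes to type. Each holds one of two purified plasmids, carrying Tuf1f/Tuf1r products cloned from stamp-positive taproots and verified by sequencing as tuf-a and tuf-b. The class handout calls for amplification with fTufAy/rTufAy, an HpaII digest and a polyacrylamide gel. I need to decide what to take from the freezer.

Beet makes me pause, because taproot extracts often fail with the standard tuf primers and need rescuing with fusAF1/tufBR1 followed by fusAF2/tufBR1. Unknown field infections also need TaiI to expose tuf-d. But these tubes contain purified clones of products that already amplified, and the only possible answers are tuf-a and tuf-b, which HpaII distinguishes. The handout's procedure is sufficient. I will amplify with a water control, confirm the 940 bp bands, digest with HpaII at 37°C, and write the key from the two patterns.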